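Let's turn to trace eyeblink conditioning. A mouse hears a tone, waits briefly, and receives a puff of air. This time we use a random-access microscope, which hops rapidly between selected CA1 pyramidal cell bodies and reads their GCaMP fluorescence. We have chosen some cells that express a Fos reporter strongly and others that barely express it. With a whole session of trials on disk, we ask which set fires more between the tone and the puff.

You might trust such fast sampling to count both sets fairly. But give a Fos-induced cell and its uninduced neighbour the same spikes in a slice, and you should expect a smaller flash from the induced one. Its time course is similar, and so are the cell's electrical properties, so nothing warns you. Scanning faster cannot equalise those flashes.

If common inference settings return a draw, then, suspect more spikes or a different pattern in the Fos-high set. If that set wins, its lead is probably larger than it looks. If it loses, you can't tell.

How do we do better? We find the exchange rate. Using the same indicator, delivered the same way, patch both kinds of cell and image a known number of spikes, singly and in bursts. Take the area under ΔF/F per spike, high over low, and call it g. If responses add about linearly, divide your task's high-to-low ratio of area per second by g.

Do measure it yourselves. Our knowledge comes from limited slice work in one reporter line, and behaving animals could differ.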